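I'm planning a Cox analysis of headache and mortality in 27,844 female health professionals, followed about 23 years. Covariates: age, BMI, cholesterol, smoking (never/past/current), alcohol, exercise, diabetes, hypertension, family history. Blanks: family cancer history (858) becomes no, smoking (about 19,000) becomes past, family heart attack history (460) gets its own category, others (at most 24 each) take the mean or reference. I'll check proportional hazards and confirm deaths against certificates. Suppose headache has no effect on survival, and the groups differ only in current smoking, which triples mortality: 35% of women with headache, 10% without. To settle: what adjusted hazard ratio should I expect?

I'll start with the confounding that needs removing. Relative to non-smokers, average mortality is 0.65 + 0.35 × 3 = 1.70 with headache and 0.90 + 0.10 × 3 = 1.20 without. That gives a crude ratio of about 1.42, which accurate smoking adjustment would bring to 1.0.

But how much smoking information reaches the model? The family history blanks affect only 2–3% of women, the other small gaps are trivial, and none of those variables differs between the groups here. Smoking is blank for about 19,000, or 68%, and all of them become past smokers. If blanks are unrelated to smoking and headache, about two-thirds of current smokers land in that category, taking their tripled mortality with them.

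Among those 19,000, I am still comparing 35% current smokers with 10%, but the model sees identical smoking status and assigns the excess deaths to headache. Adding the true past smokers dilutes that ratio only slightly, to just under 1.4. The recorded never and current categories correctly give 1.0, but the contaminated past category holds roughly three-quarters of the deaths. Weighting on the log scale, I get exp(0.75 × ln 1.4), or about 1.29. Earlier deaths among smokers will trim this a little over 23 years. Neither death certificates nor a proportional hazards check will restore the missing information.

So I expect an adjusted hazard ratio of roughly 1.3, despite there being no effect of headache. I would first find out why so much smoking data is blank, since a skipped question or merge error may be recoverable. Failing that, I would use multiple imputation including headache, the covariates, the death indicator and cumulative hazard, and compare it with the roughly 8,800 women whose smoking is recorded, who should give about 1.0. A separate missing category would leave nearly the same bias.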